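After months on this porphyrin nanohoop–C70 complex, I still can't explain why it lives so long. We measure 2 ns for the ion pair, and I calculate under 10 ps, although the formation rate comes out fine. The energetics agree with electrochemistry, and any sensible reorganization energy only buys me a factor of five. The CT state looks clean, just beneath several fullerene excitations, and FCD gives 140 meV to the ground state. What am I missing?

I'd suspect the 140 meV. Rates scale with the coupling squared, so your lifetime needs about 10 meV or less. If that is a two-state FCD value, the nearby fullerene excitations may be contaminating it, since a state can look clean in orbital plots and still contain some local excitation. The formula multiplies that error by the large gap to the ground state, so this coupling can be over tenfold too high while formation comes out fine. Not every complex suffers from this, so test yours.

Rediabatize with multistate FCD or Boys localization, including the ground state, the low CT states and the low local excitations of both partners, bright ones too. Rediagonalize within the neutral and CT blocks, and add roots until the coupling settles, keeping near-degenerate sets together. For a quick warning sign, see whether the two-state value swings when you shift the CT energy with a different range-separation parameter. Recheck formation with the same treatment.

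If the coupling stays large, look at geometry next. An optimized structure can exaggerate one tight contact, whereas C70 moves and the hole may settle on a more distant porphyrin. Try the relaxed ion pair and ten or so C70 placements, with constrained DFT as a cross-check. Average squared couplings, remembering that a strongly coupled geometry will dominate if it is visited often.

Should both checks leave the rate unchanged, ask whether the 2 ns species is a triplet ion pair, whose return is spin forbidden. Substantial ground-state recovery within picoseconds would suggest that you are calculating the main decay and measuring the survivors.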